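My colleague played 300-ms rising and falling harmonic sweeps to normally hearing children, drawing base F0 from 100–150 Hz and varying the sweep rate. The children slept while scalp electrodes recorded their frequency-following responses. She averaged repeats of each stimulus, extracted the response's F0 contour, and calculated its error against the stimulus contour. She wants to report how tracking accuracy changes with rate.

These recordings arise from neural activity locking to the sound's periodicity. Varying F0 causes trouble when listeners label a single sweep "up" or "down", because they answer partly by overall height and may call steep falls "up". That calls for odd-one-out trials sharing one F0 range. Here the children were asleep and chose no answers, so this response bias cannot occur. Her analysis should go ahead. She should align the contours for neural delay, compute root-mean-square error, and plot it against rate for each direction, with the usual noise-floor checks.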